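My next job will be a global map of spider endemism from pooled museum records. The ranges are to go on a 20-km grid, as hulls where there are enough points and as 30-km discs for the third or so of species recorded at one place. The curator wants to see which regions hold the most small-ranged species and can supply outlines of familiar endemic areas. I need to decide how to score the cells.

With that many discs, plain inverse range area, 1/A, could fill my map with isolated dots, possibly reflecting collectors' visits. I'll try 1/(A + c), beginning at 60,000 km², and view it beside c = 0, 15,000 and 120,000 with record density and the curator's outlines on top. Few dots at zero would mean keeping 1/A, and well-searched surroundings without those spiders would mean adding little or nothing. If the dots are collecting spots in unsampled territory, I'll take a constant that fades them and leaves the familiar small centers visible.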